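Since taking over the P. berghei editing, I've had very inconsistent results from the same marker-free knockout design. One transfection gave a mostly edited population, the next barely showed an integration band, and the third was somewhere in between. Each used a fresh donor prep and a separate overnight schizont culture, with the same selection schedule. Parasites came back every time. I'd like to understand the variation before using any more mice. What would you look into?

My first suspect is the donor prep, followed by schizont quality. If the donor is separate from the Cas9/guide plasmid, the drug selects only for plasmid uptake. When few parasites receive enough donor, those that escape cutting take over, so recovery says little about editing.

Run any leftover donors side by side on a gel and measure them by fluorometry, since absorbance can overstate PCR products. Low yield, smearing or incomplete digestion in the poor prep would point to the cause. Make one pooled, sequenced batch and aliquot about 5 to 10 µg per transfection with a fixed amount of plasmid.

If the donors match, compare your smears and days to patency. Late recovery suggests few transfectants, often from immature or overripe schizonts. Start cultures at about 1 to 3% parasitaemia, and harvest when most are fully segmented.

Also repeat the genotyping on equal amounts of parasite DNA, ideally with qPCR for the deleted region against an untouched gene, because junction bands are barely quantitative. Compare similar sampling days, since wild type can overtake a slow knockout.

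If variation persists, put the donor on the guide plasmid so that they arrive together. And if you froze the mostly edited population, cloning from that could spare you further transfections.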